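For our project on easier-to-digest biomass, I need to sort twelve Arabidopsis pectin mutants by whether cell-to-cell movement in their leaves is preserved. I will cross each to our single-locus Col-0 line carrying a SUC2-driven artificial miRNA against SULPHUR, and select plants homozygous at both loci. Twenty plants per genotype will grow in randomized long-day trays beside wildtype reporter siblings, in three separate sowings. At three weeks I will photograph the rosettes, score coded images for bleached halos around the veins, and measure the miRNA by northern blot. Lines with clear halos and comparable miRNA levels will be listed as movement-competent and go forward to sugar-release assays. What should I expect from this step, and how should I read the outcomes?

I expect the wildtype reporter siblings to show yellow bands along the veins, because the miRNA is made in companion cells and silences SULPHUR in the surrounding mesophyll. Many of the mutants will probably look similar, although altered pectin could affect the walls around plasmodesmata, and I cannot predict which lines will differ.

Could a line make a halo while the connections most exposed to its mutation were defective? Companion cells feed the phloem, so this miRNA may reach young leaves by bulk flow and need only a short journey out of the veins. Altered pectin might particularly hinder secondary plasmodesmata, which must be built through existing walls. A halo need not depend much on those, and a northern measures abundance without showing the route. I therefore risk passing poorly connected lines.

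Epidermis and mesophyll come from separate lineages, so their shared wall offers a direct test of secondary channels. I will express the same miRNA from the epidermal ATML1 promoter and cross one clearly bleached, fertile line to the mutants. Because the epidermis has little chlorophyll, a pale blade requires movement inward.

Lines matching their wildtype siblings in bleached fraction and miRNA level will go forward. Partial regreening with comparable miRNA will suggest impaired movement, whatever the SUC2 halos show, and I will check it by dye transfer across the leaf.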